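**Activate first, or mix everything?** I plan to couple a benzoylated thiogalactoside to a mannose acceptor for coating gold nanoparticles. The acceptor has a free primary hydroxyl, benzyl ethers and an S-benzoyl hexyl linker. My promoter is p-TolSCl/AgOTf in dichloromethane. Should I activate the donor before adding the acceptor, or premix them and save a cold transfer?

**Best answer.** Anomeric selectivity is the usual worry, but your donor's 2-O-benzoate should direct β coupling either way.

Look instead at the element that both partners share. A reagent chosen to attack one group may attack its relatives too, if they are present while it is still active. Your promoter seeks the donor's sulfur, and your linker offers another, so premixing could waste the acceptor.

With an S-acetyl linker, premixing can give almost no product, probably because the promoter attacks the thioester, whereas activating first can give about 70%. For S-benzoyl this is only a suspicion, but I would activate first.

Cool the donor over sieves to −78 °C. Add 3 equivalents of AgOTf, then exactly 1.0 of p-TolSCl. Once TLC shows no donor, add 0.9 equivalent of acceptor and warm to −20 °C over an hour. Try it on a small scale, and confirm the product's mass and intact thioester before committing the rest.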